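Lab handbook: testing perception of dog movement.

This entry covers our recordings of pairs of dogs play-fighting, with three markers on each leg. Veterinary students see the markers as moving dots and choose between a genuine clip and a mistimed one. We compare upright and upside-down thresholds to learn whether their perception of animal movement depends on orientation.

1. Put the joints within each leg out of step. Shifting legs whole can erase the inversion cost, probably because the figure still looks like an animal.
2. Show three legs, and shuffle the same three time offsets among each leg's markers. This equalizes their mean offsets.
3. Vary the offset range to find 75 percent thresholds, then divide inverted by upright. With human figures, expect about two.
4. Pilot this alongside a control giving each leg one of those offsets, because the evidence comes from human fights and may not transfer to dogs.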